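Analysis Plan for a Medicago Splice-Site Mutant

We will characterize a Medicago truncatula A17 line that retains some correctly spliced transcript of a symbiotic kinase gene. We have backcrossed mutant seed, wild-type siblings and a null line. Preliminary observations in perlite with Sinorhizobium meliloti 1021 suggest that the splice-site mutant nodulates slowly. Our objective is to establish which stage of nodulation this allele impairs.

The stage assignment will rest on a comparison between two rhizobial partners. Strain 1021 is suboptimal on A17 and can exaggerate early delays in a weak mutant despite normal wild-type timing. Further replication with 1021 alone could not detect this.

1. We will inoculate all three genotypes with either 1021 or the highly compatible S. medicae WSM419, in parallel and at equal density. Pots will be randomized under low nitrogen and protected from cross-contamination, with separate pots for each harvest. The null provides a reference and may fail with both strains.

2. Around day 3, we will score root hair curling and infection threads using lacZ-marked bacteria, since timely primordia do not guarantee normal infection.

3. Around days 4, 10 and 18, adjusted to wild-type progress, we will count primordia, white nodules and pink nodules separately.

4. At three weeks, we will measure acetylene reduction as nanomoles of ethylene per milligram of nodule per hour. The proportion of pink nodules will accompany it, because a few may fix well while most stay white.

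5. At four weeks, we will section pink WSM419 nodules and look for too few uninfected cells, disorganized symbiosomes and excess starch. At eight weeks, we will weigh dried shoots.

6. We will model each outcome measured with both partners using genotype, strain and their interaction, with the pot as the experimental unit. The primary test asks whether the difference between mutant and wild type changes with strain. We will report that contrast with its confidence interval.

Defects found with both partners will be attributed to the allele within our conditions, and those that change will be reported as strain-dependent. If the WSM419 series fails, we will restrict conclusions to 1021, note its poor compatibility and leave the general stage open. We assume no particular effect size, because prior evidence is slight and the mechanism is unknown.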